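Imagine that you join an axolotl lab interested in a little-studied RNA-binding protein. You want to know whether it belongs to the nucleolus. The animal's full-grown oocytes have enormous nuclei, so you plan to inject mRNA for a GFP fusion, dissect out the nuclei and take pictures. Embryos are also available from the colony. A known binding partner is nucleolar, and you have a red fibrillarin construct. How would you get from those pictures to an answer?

Before you look down the microscope, decide what an unlabeled nucleolus would mean. You are watching newly made, tagged protein, and it need not show you where the native protein lives. In full-grown frog oocytes, bench experience shows that some true nucleolar residents enter the nucleus as fusions yet never detectably accumulate in nucleoli. At least one of them accumulates in embryos. Whether axolotl oocytes behave this way is an open question, and that is your reason to compare stages.

Could the binding partner settle it for you? No. In the frog, members of a single complex can give opposite results. You have to test your own protein.

First, make one batch of mRNA for the full-length fusion. Using one batch keeps a difference in RNA quality from looking like a difference between stages.

Second, inject it into oocytes and early embryos, with the fibrillarin marker in both. Use your lab's axolotl doses and timing. The marker shows where the nucleoli are even if the green channel does not.

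Third, isolate the oocyte nuclei and photograph them immediately. Then soak them in a suitable saline and photograph them again. For frog nuclei, 20 minutes in oocyte Ringer's solution releases soluble protein, so that is a starting point. You are lowering background that could hide an existing signal.

Fourth, image the embryos after gastrulation. At both stages, ask whether the green signal is stronger in the marked nucleoli than in the nucleoplasm around them.

Now make your decision. If oocyte nucleoli are enriched, carry on with oocytes. If only embryo nucleoli are enriched, work in embryos. If neither is, run a blot to see whether the fusion is intact, and then try moving the tag or using a smaller one.

Leave the question open if all you have is a negative oocyte picture, and do any later deletion mapping at a stage where the full-length protein accumulates.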